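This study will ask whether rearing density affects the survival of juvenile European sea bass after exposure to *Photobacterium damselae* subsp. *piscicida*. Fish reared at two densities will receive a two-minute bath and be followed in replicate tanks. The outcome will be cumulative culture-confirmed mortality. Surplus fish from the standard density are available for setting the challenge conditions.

The customary first step would be to try several concentrations and go higher if too few fish died. That can fail when skin and mucus restrict entry. In intact juvenile kingfish, two-minute baths leave relatively high survival and no consistent dose response from 10⁴ to 10⁷ colony-forming units per mL, while a small tail cut makes mortality dose-dependent. A similarly weak challenge here could conceal a density effect.

Because the benefit of cutting is established for a single isolate in 10 g kingfish, a preliminary comparison will determine our route. Subject to ethical approval, small groups of sea bass will receive identical anesthesia, with or without one 1–2 mm scalpel cut on the tail. They will be bathed for two minutes at the highest planned dose and held in separate tanks.

Sufficient culture-confirmed disease in uncut fish will lead us to retain ordinary immersion. Sufficient disease only in cut fish will lead us to wound all groups, accepting that density effects acting at the skin could be missed. We will then titrate by the selected route and fix the dose before comparing densities.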